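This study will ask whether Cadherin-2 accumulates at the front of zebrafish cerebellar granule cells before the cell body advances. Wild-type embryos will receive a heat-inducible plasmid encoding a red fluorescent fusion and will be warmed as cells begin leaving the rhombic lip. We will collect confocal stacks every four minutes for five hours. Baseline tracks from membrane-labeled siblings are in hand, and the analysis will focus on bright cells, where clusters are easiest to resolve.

The usual first choice would be to disable adhesion while preserving the tail for localization. That mimics a dominant negative, which can strand polarized cells at the rhombic lip, probably through catenin competition.

We will therefore analyze a fusion lacking both repeats EC2–EC4 and the tail, with mCherry joined just after the charged residues bordering the transmembrane segment. It should track native cadherin through lateral association. Because prior evidence is sparse, we will score frontal accumulation only after confirming that it associates and colocalizes with full-length Cadherin-2 and that high expressers migrate normally.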